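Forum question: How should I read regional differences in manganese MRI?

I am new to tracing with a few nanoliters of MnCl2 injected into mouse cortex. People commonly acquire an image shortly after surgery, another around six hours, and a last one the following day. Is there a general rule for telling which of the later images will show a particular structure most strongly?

Best answer: Ask what is still supplying that structure. Ranking by remoteness misleads because transport, at roughly 5 mm/h, reaches even the brainstem well before six hours. The injection site then empties overnight.

Start by expecting direct targets to light up early and wane, and regions downstream of a heavily loaded relay to climb. With cingulate injections, that means a falling locus coeruleus but a rising globus pallidus and substantia nigra.

The rule is tentative, and the striatum can keep gaining labeled volume despite direct input. Compare normalized intensities at both delays within each animal, and check that your source dimmed.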